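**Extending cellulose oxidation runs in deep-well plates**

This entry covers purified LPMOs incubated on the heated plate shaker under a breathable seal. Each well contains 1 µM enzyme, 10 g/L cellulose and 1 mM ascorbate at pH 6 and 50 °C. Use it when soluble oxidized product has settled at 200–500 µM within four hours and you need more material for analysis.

Most people would dispense a master mix of enzyme and ascorbate. That can yield less than enzyme alone, because the original enzyme may fail while reductant remains, and extra ascorbate probably exposes its replacement to damaging peroxide.

1. Confirm that two time points agree, since slow wells can look stalled.
2. Divide product by initial ascorbate. Values well below one leave room for unused reductant, although bound products and side reactions go uncounted.
3. Pool replicate suspensions and redistribute them into five wells, so that all start alike.
4. At the original doses, add copper-loaded enzyme, ascorbate, both, cellulose plus ascorbate, or nothing. This separates the possible shortages.
5. Incubate for about 20 hours, filter, and digest with endoglucanase, which simplifies the products to oxidized dimers and trimers for chromatography.
6. Compare volume-corrected gains over the unfed well. If enzyme alone works and enzyme-free additions fail, feed only enzyme, unless including ascorbate does better.
7. Repeat for every LPMO and every round, because few enzymes have been examined, their sensitivities differ, and ascorbate eventually runs out.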